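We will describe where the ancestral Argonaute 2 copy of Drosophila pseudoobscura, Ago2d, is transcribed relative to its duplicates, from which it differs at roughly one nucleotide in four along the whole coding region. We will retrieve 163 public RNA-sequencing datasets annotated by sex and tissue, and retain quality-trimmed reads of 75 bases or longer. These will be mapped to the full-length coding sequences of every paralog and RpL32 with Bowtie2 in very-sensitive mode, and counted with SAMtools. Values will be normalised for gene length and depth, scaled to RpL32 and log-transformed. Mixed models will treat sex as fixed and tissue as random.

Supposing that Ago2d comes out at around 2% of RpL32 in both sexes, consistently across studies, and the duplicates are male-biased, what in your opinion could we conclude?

Let's start with whether a read counted as Ago2d really came from Ago2d, because spillover from abundant duplicates could create a false signal. At one difference in four nucleotides, a 75-base read from a duplicate carries about 19 mismatches against Ago2d. Bowtie2's default end-to-end threshold allows roughly seven high-quality mismatches at that length, and the very-sensitive setting searches harder without relaxing that limit. Every paralog is also in our reference, so each read has a much better match available. We would need long, nearly identical stretches to cause real confusion, and the divergence runs along the whole coding region. Besides, spillover from male-biased genes would make Ago2d look male-biased too. The duplicates may be harder to tell from one another, but that leaves this comparison intact.

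Next we look at the denominator. RpL32 varies among tissues and is abundant in ovaries, so scaling to it can shift a male-to-female ratio. That could hide a modest sex difference in Ago2d, and we shouldn't claim exactly equal transcript numbers per cell. But within each library, Ago2d and its duplicates share the same denominator, which cancels when we compare them. It cannot create their contrasting patterns.

We can therefore conclude that Ago2d is reproducibly transcribed in both sexes, at about a fiftieth of the level of a very abundant ribosomal protein transcript, with no evident sex bias on that scale, whereas the duplicates are male-biased. This fits Ago2d keeping the general ancestral role while the duplicates have specialised in males, although expression alone doesn't establish function. To say where that specialisation lies, we would read off the tissue-level values, with the testis as the likeliest source.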